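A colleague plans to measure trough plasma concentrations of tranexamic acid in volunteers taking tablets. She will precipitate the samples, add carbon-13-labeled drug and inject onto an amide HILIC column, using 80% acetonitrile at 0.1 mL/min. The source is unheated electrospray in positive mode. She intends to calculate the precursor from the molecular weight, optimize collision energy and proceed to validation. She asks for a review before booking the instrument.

Most of the tranexamic acid signal from such a source and eluent belongs to the acetonitrile adduct, 41 units above [M+H]⁺. At her flow, she should expect the calculated precursor to be only about a tenth as intense as the adduct, and its share would fall further if she sped up the run. Optimizing collision energy cannot recover ions that the first quadrupole has rejected.

The plan needs a full-scan injection of standard through her column, at her settings, to see how large m/z 199 is beside 158. Flow injection would flatter the ratio of 158 to 199 by as much as twofold.

Her carbon-13 standard makes the adduct a workable choice. She can quantify on 199.3 → 95.1 against the labeled adduct, with 199.3 → 123.2 for confirmation. The suggested sixfold improvement in quantification limit comes only from separate signal-to-noise estimates, so she must verify accuracy at trough levels.

I would approve the plan with this amendment: if the adduct is large, she compares both precursors on trough-level plasma spikes in one batch and validates the better one, judged by signal-to-noise, accuracy and precision.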